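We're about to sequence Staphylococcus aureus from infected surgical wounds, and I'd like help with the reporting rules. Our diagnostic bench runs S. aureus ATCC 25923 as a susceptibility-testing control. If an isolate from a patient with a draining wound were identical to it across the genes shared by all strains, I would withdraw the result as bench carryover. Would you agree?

Don't withdraw it on identity alone. In the Salmonella Typhimurium ATCC 14028 lineage, patient isolates without known laboratory links often have core genomes identical to control stocks. That is unsettled for S. aureus, but if it applies, you could erase a real infection.

Check whether specimen and control were handled together, and have a fresh swab cultured in a laboratory without that strain. Sequence-confirmed regrowth establishes presence. No regrowth after shared handling warrants a contamination audit, and other negatives leave the source unresolved. Meanwhile, keep the patient as a provisional case.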